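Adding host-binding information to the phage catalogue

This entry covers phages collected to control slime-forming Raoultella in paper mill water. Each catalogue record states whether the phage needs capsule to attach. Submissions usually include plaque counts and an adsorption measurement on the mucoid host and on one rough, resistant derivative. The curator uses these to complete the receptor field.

1. Request at least two different capsule mutants, because equally rough strains may bind most phage or almost none.
2. Compare extracts from equal numbers of parent and mutant cells on alcian blue gels, because large polysaccharide can survive even deletion of the initiating transferase.
3. Titre free phage after 10 and 60 minutes with density-matched mutants, because early samples understate slow binding.
4. Enter "capsule-independent" only if binding persists without detectable polymer.
5. Check suspect bands with a specific depolymerase, because the underlying Klebsiella findings are inconsistent between laboratories and may not transfer.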